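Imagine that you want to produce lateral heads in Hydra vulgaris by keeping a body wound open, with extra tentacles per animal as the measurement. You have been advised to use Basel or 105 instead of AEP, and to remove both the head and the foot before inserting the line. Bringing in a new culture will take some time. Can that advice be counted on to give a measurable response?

Yes. Under those conditions Basel and 105 form ectopic oral structures, and AEP does not. The procedure follows from what must happen before there is a tentacle to count.

First, the tissue responds to injury. Twelve hours of impalement raises Wnt pathway expression in all three strains, so this stage cannot tell you which to choose.

Second, the rest of the animal must allow a new head. Intact Basel polyps induce the genes yet build nothing at the wound, which is why both ends come off.

Third, the strain must carry the early response through to visible structures. This is where AEP falls short. The reason is unsettled, but the choice of strain rests on the outcome itself. For the same reason, a stock outside these three is judged by its tentacles in a pilot with Basel.

Basel and 105 need no such trial, so bring in either one. Amputate head and foot, immediately run 0.3 mm fishing line crosswise through the mid-body, and leave it for 12 hours. Exclude animals that heal around it, and count ectopic tentacles on day four.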